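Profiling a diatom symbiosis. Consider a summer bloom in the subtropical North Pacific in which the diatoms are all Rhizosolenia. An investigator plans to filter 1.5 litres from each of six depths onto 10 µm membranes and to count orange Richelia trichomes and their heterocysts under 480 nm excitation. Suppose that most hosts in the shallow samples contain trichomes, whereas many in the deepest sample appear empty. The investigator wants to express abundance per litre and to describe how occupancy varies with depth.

Whether an empty-looking diatom can be taken at face value depends on the host. In bloom-forming Hemiaulus hauckii, informal North Pacific observations show that the symbiont can fluoresce red and escape detection on filters, even when nearly every host has one. There, live cells must be gently crushed on glass and searched for trichomes with heterocysts before absence is reported.

The diatoms in this example are Rhizosolenia. Their Richelia is orange, and direct filter counting is the right method for it. Counting crushed cells from a net tow would take more labour and would sacrifice the depth resolution that the investigator needs.

Scan each membrane completely, recording all hosts, the hosts containing trichomes and the total number of heterocysts. Divide the heterocyst total by 1.5 to obtain heterocysts per litre. Divide occupied hosts by all hosts to obtain occupancy, and attach a confidence interval, since deep samples may contain few cells. Subject to that ordinary counting uncertainty, accept the profile and report lower occupancy at the deepest level.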